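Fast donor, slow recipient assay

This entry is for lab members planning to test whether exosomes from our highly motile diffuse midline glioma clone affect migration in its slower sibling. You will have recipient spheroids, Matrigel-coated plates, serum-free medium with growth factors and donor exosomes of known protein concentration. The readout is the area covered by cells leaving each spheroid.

1. Confirm that 10 µM GW4869 lowers vesicle release and spares viability, since toxicity also reduces spreading.
2. Plate DMSO and GW4869 groups, each with and without exosomes (10 µg protein/mL). Sibling exosomes do not detectably change untreated migration, but partly restore inhibited migration.
3. Renew additions every one to two days to maintain exposure.
4. Image daily, normalising to starting area to allow for size.
5. Compare drug plus exosomes against drug alone, because recovery is incomplete. Log a clear increase as activity in inhibited cells.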